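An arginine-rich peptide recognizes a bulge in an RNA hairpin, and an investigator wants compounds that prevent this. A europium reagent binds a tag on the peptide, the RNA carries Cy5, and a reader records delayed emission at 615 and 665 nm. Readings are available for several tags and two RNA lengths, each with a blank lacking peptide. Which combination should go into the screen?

Energy transfer occurs whenever donor and acceptor are close, whatever brought them together. The ratio R = emission at 665 nm / emission at 615 nm can therefore be approximated as B + S + U. Here B is the blank, S comes from recognition of the bulge, and U comes from other associations.

A compound blocking a fraction f of specific complexes leaves B + (1 − f)S + U. Its apparent inhibition is fS/(S + U). When U dominates, even complete blockade barely registers. Comparing with the blank gives only S + U, so brightness cannot identify the best design.

For Tat-TAR, U can dominate with biotin-streptavidin on either partner, and it grows with full-length RNA. FLAG detection with a short hairpin yields less light but a larger removable share. The procedure follows from this.

1. Begin with an N-terminally FLAG-tagged motif plus a few native flanking residues, europium anti-FLAG and a short 5′-Cy5 hairpin.
2. Remove S deliberately, using labeled bulge-deleted RNA or tagged arginine-substituted peptide. What remains above B estimates U and should be small.
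3. Verify that unlabeled wild-type partners lower R while unlabeled mutants do not. If this or the previous test fails, change tag or RNA length.
4. Only then increase the signal. Cross-titrate the partners near 50 nM, followed by antibody near 2.5 nM, because surplus antibody costs signal. Allow 30 minutes with compounds and another 30 after adding antibody.
5. Since the useful window is the displaceable part, take Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from wells with and without competitor, seeking more than 0.5.
6. Since R can fall for other reasons, confirm hits by gel shift and by cellular tests of target-dependent activity, target-independent activity and viability.

The tag preference is established only for Tat-TAR in one buffer. Steps 2 and 3 tell you whether it holds for your pair.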